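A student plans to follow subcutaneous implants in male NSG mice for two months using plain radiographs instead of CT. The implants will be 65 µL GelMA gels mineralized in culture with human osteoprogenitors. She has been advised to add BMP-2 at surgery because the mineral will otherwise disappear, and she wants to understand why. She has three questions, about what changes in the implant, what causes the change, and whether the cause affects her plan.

**What changes?** Without BMP-2, these gels lose their mineral within weeks and form no bone, whichever X-ray instrument is used.

**What causes the loss?** That is unsettled. The cells may leave enough growth factors to start mineralization but too little to sustain it, or the cultured mineral may dissolve or be cleared.

**Does the cause affect her plan?** No, because BMP-2 works either way, inducing bone by recruiting and differentiating progenitors. She should load each gel at implantation, starting with 22.5 µg in 40 µL fibrin glue.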